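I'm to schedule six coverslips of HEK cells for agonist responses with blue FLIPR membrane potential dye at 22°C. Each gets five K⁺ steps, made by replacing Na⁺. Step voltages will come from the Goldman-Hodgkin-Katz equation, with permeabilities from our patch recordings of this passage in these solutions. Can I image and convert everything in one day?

Osmotic shrinkage is the obvious concern with high K⁺, but swapping out Na⁺ avoids it.

I do notice fixed inputs feeding a fit, and any error in them would lodge in the fitted sensitivity. Borrowed permeabilities that overstate Na⁺ and Cl⁻ narrow the voltage span, can push the dye's apparent charge from about −0.7 to −1 or beyond, and shrink responses. But that takes permeabilities that don't describe the cells. Ours come from these cells in these solutions, and I'm not presuming K⁺ dominance either.

One day will do, then. I'll record baseline, allow 30 seconds per step, fit the charge z against the planned voltages, and convert that afternoon using ΔV = (25.4 mV/|z|) × ln(F/F0).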